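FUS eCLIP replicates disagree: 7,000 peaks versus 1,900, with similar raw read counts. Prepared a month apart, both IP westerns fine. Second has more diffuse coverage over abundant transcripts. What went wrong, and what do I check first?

My best bet is that the second library captured less crosslinked FUS RNA, leaving fewer unique molecules and proportionally more background. A good western only shows that the protein came down. FUS also binds broadly along introns, so modest losses can push thousands of peaks below threshold.

Check usable, UMI-deduplicated read counts first, for both IPs and both size-matched inputs. Then work through these causes:

1. Low library complexity would show as high duplication and more PCR cycles needed for replicate two. Weak UV crosslinking, poor ligation or losses during membrane extraction could all cause it. If the input also needed more cycles, suspect shared reagents or cleanups. Deeper sequencing won't help, so remake it with fresh ligation reagents and a checked UV dose, typically 400 mJ/cm² at 254 nm.
2. Higher background would give reasonable complexity but an IP that resembles its input, with more rRNA and abundant exonic signal and fewer intronic reads. Use fresh high-salt washes, make sure sonication releases nuclear FUS, and match the original lysate-to-bead ratio and antibody lot.
3. Different digestion or excision often shifts insert sizes. Longer inserts suggest underdigestion, while many unmappably short ones suggest overdigestion. Retitrate RNase I and cut from the FUS band, around 70 kDa, to 75 kDa above it.
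4. A shallow input or different pipeline settings can reduce peak calls despite a good IP. Reprocess both identically and sequence the input further if needed.

The quickest overall test is to downsample to equal usable depth, call peaks again, and plot replicate two's enrichment over input at replicate one's peaks. If the counts converge and enrichment agrees, it's mostly depth, and you can use the reproducible peaks by IDR. If enrichment is flattened, repeat replicate two instead of pooling them.

For the repeat, process two fresh biological replicates together with a no-UV control, and visualise the RNA on a small aliquot before committing to libraries.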